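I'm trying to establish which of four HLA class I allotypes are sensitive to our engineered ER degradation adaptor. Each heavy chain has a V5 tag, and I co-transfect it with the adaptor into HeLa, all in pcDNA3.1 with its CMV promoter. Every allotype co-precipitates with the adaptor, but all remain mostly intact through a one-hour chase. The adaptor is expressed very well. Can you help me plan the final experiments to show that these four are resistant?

A bound but stable heavy chain can arise in two ways. It may truly resist degradation, or it may be waiting for cellular ubiquitination and extraction factors that are already fully occupied. CMV can produce so much heavy chain that the amount destroyed is a small share of the total. Adding adaptor cannot supply the missing factors, so your data do not yet establish resistance.

1. Transfer the heavy chains to a moderate promoter, such as SFFV U3, and confirm lower expression. This is the most important change. Simply diluting the CMV plasmids may leave individual cells overloaded. The adaptor can remain in pcDNA3.1.

2. With adaptor fixed, try 50, 100, 250 and 500 ng of heavy-chain plasmid per well of a six-well plate. Include matching wells without adaptor, and equalize total DNA.

3. Treat an unrelated V5 protein in the new vector identically. Calculate fraction remaining = (heavy chain with adaptor / heavy chain without) / (control with adaptor / control without).

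4. Plot that fraction against expression. A decline toward lower expression means the higher levels were hiding degradation. Settle on the lowest reliably measured level where the curve flattens.

5. Next, titrate the adaptor. Avoid a large excess, which can force degradation of normally resistant allotypes and hide their differences.

6. Repeat the chase under those conditions, including a substrate known to respond to the adaptor. Call an allotype resistant only if it persists while that substrate disappears. Surface staining is no substitute, as it can miss loss of new chains.

Save your present constructs for co-immunoprecipitation, where long-lived complexes help.

Support for the promoter change is qualitative and confined to one effector and substrate family in HeLa, and saturation is an inference. Treat these doses as starting points and let step 4 decide.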